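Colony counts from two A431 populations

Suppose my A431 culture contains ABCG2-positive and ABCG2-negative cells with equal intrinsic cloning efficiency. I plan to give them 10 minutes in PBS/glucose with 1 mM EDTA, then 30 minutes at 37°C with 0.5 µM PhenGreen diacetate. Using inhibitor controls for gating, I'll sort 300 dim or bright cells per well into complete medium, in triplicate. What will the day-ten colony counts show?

A colony count responds to the number of deposited cells that survive, attach and divide enough times to be scored. It registers ABCG2 only if the transporter, or the procedure used to detect it, changes one of those steps. With equal intrinsic cloning efficiency, any difference must therefore come from staining or sorting.

The most specific concern is that bright cells retain more PhenGreen, which carries a metal-binding phenanthroline group. If this withheld enough iron or zinc to stop division, bright cells would form fewer colonies, and ABCG2 would falsely appear to confer clonogenicity. However, the exposure is only 0.5 µM for 30 minutes. Although trapping concentrates the dye, the cells then enter complete medium that replenishes metals, while the dye leaks out and is diluted by division. A brief lag would mainly affect colony size, and losing colonies by day ten would require death or days of arrest. That is unlikely at this dose. The EDTA and sorting stress are shared by both fractions.

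A second concern is that dimness has other causes. Damaged cells and debris also hold little dye, and would lower the dim fraction's yield. If no ABCG2-positive cells were present, a dim tail could still appear, but it would not brighten with inhibitor. The planned controls test exactly this, and ordinary scatter, singlet and viability gates should leave too few such events to matter.

The day-ten counts should therefore be about equal for dim, ABCG2-positive cells and bright, ABCG2-negative cells. Each well should yield 300 times the shared post-sort plating efficiency. As a rough illustration, 30% efficiency would give about 90 colonies in either group, with chance differences of around ten between wells. Both may fall below the yield of unsorted cells, but no substantial advantage is expected for either fraction.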